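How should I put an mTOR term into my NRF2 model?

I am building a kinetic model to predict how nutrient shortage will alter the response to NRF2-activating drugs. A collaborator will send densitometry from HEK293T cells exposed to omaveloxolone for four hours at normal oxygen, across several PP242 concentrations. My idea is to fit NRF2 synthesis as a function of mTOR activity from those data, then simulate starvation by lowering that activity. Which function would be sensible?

First establish whether the term belongs in the model. PP242 prevents drug-induced NRF2 accumulation in HEK293T cells, but serum and amino acid deprivation leaves it intact, as do Torin1 and rapamycin. Your fit could therefore predict a collapse during starvation that never occurs. PP242 most likely has another relevant target, though it may instead suppress mTORC1-dependent translation more completely. Neither explanation makes it a safe substitute for starvation.

Because labs disagree on these results, ask your collaborator to check all four treatments against vehicle, with and without omaveloxolone, in independent repeats. For each, calculate induction = normalized NRF2 with activator − normalized NRF2 without it.

Request phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473 as evidence of inhibition. Above all, Torin1 should be titrated to suppress these at least as strongly as PP242, extending severalfold above the dose that erases the bands.

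Base your nutrient predictions on the actual deprivation measurements. If only PP242 blocks induction, give it a compound-specific parameter. Add an mTOR requirement once Torin1 and genetic loss of signaling also block the response.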